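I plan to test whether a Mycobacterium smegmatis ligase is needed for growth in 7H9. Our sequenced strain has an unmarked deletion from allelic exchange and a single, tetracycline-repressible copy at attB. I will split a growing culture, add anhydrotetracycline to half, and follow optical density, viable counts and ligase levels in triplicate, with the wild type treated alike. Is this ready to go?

A deletion covered by an integrated copy does call to mind a familiar trap, in which a test asks more of cells than the ability under study and so misses some that have it. With allelic exchange, a mutant must be generated, withstand competition and survive sucrose before anyone sees it grow. A gene can therefore seem essential merely because its null is hard to isolate.

That error requires the verdict to rest on recovering a new mutant. Yours rests on cells that already exist and are growing when you switch the gene off. No crossover or counterselection lies between the treatment and the measurement.

Run it as written. If growth stops as the ligase disappears, while the untreated half and the treated wild type carry on, you have good evidence of a requirement in 7H9.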